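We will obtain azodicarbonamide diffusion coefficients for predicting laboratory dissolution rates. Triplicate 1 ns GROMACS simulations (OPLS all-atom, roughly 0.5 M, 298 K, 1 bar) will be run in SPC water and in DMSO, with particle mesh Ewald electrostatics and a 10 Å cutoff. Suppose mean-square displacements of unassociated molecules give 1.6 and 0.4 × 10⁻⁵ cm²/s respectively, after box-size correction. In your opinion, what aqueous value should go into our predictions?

The main thing I would check is how much friction your simulated water exerts. SPC has a viscosity of roughly 0.4 to 0.5 mPa·s at 298 K, against 0.89 for real water, and it self-diffuses nearly twice too fast. Solute diffusion scales approximately inversely with viscosity, so azodicarbonamide will inherit most of that error. The box-size correction removes a periodic-boundary artefact but leaves this bias intact. Imperfect solute-water hydrogen bonding could also alter the effective radius, though probably by much less than twofold.

Your 0.5 M loading is also far above azodicarbonamide's aqueous solubility, so clusters may form. Selecting unassociated molecules removes most of their effect, and at a few percent solute by volume, the remaining obstruction should be modest. It is unlikely to offset the viscosity error.

I would use about 0.8 × 10⁻⁵ cm²/s, obtained by multiplying 1.6 by roughly 0.45/0.89, and label it a viscosity-corrected estimate with a rough uncertainty of 20 to 25%. Using 1.6 would overpredict transport-limited dissolution by about 1.6 to 2 times, depending on the hydrodynamics. To refine it, run a dilute simulation in a model with realistic viscosity, such as TIP4P/2005.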